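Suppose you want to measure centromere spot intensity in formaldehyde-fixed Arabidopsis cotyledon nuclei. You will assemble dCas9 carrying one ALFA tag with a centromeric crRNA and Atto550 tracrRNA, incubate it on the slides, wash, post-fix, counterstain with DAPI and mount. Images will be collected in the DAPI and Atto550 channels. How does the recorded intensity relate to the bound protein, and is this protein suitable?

The usual approach is to use the dCas9 on hand, and its flaw appears when the tags are detected with antibodies: a single tag leaves much of the possible signal unused. Following the light to its source shows whether that matters here.

Let N be the number of complexes bound at a centromere. Each carries one labelled tracrRNA, so background-corrected red intensity is R = aN, where a is the signal per tracrRNA.

Adding anti-ALFA minibody and a fluorescent secondary would create another signal, G = bN, where b depends on tag number. In fixed Arabidopsis centromeres, G/R climbs almost proportionally between three and twelve tags. That would justify six tags per terminus, which gives about double the ratio of three per terminus.

These slides receive no anti-ALFA reagent. There is therefore no G, and extra tags would contribute no fluorophores to R.

Keep the singly tagged protein and run standard CRISPR-FISH as planned, holding exposure constant and subtracting local background from each spot.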